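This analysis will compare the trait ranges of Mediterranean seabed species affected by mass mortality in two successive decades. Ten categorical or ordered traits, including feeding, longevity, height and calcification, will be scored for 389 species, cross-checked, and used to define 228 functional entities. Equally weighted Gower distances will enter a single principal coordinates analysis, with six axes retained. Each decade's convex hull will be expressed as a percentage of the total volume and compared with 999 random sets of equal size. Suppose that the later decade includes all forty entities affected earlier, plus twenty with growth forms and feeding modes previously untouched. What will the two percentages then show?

Your hull volume responds only to the outermost entities in each set. Because both decades sit in one ordination and share a denominator, the forty earlier entities keep exactly the same coordinates in the later set. The later hull must therefore contain the earlier one, and it grows if even one of the twenty additions falls outside it.

Could reducing ten mixed traits to six axes hide that growth? Gower distances aren't perfectly Euclidean, and the discarded axes carry some information, so the exact percentages depend on the representation. Distortion cannot reverse the order of nested sets, however. To erase the difference, it would have to place all twenty newcomers inside the old hull. That is very unlikely when they differ in both growth form and feeding mode, and when forty points enclose only a limited part of a six-dimensional space. Comparing the embedded distances with the original ones will tell you how much weight to put on the precise size of the gain.

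The other source of the same signal is simply having sixty points instead of forty. Even with no shift towards unusual strategies, twenty additions would usually enlarge the hull appreciably. Your random sets of equal size already deal with this, since they show whether each decade is broad or narrow for its number of entities. That affects how you interpret the increase, while leaving its direction intact.

You should see a larger percentage for the later decade, probably substantially larger, with the earlier volume entirely nested within it. The difference is the share of total trait space newly enclosed by affected entities. Its size can't be calculated from the counts, and need not match the 50% rise in entities. You can report an expanded range of affected traits, and use the random sets to say whether either decade is more or less dispersed than chance would give.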